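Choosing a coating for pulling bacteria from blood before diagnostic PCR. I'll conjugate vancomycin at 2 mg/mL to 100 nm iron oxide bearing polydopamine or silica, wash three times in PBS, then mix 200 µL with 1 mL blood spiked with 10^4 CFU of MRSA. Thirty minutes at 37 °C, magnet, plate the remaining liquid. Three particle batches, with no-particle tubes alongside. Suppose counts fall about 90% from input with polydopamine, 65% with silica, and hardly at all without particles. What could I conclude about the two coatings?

Polydopamine particles capture MRSA better under these conditions, provided the gap holds across the three batches. They leave about 1,000 CFU against 3,500 for silica, and the no-particle tubes exclude appreciable killing by blood or loss to the tube.

Could vancomycin be killing the missing bacteria? It acts slowly, needing many hours for a tenfold kill, so 30 minutes cannot plausibly explain either drop. Three washes also leave little free drug, which is diluted further in blood and agar, making growth inhibition on the plate unlikely. Bound drug leaves with the magnet, along with the attached bacteria. The losses can be read as capture, so take polydopamine forward to PCR.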